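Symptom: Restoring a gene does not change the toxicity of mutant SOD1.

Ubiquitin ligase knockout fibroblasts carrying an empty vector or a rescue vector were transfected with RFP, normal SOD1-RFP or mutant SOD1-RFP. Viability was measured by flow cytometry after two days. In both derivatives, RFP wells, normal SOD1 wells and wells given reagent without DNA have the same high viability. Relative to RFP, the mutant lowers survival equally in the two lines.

Diagnosis: Matching ratios can conceal a rescue when a line with poor protein quality control is killed by the control construct itself. Its denominator drops, which lifts its ratio towards one. The sign of this is a control that falls below the same line's reagent-only wells.

Here both control constructs match those wells, and they do so in the very derivatives being compared. The baseline is also equally healthy in each. V(RFP)/V(reagent), where V is the viable fraction, is therefore about one, and dividing by RFP hides nothing.

Action: Keep the usual analysis. For each line and independent experiment, calculate V(SOD1 construct)/V(RFP) among RFP-positive cells. This denominator is preferable here because it compares transfected cells with other transfected cells. Compare the ratios between lines and give a confidence interval for the difference.

Report that restoring the ligase gave no detectable protection at two days. Because the mutant lowers survival and normal SOD1 does not, you can also describe the toxicity as mutation-specific under these conditions. No reanalysis is needed.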